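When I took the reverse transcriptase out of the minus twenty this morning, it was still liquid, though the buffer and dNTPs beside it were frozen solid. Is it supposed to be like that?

Yes, that's normal. Reverse transcriptase is usually supplied in about 50% glycerol, which keeps it liquid at minus twenty and spares the protein from freeze-thaw damage. The buffer and dNTPs have little or no glycerol, so they freeze, which also tells you the freezer is cold.

Go ahead and use it. Give the tube a brief spin, keep it on ice or in a cold block, and put it back promptly. Pipette slowly from just below the surface, because the viscous solution clings to the outside of the tip. Thaw the buffer and dNTPs completely and mix them before use, but don't vortex the enzyme.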